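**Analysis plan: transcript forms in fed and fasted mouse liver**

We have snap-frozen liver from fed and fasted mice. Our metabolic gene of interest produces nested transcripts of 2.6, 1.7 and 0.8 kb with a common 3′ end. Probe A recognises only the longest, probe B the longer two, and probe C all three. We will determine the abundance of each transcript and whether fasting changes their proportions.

The usual approach would begin with random-hexamer cDNA, but this divides one transcript among several copies, so long forms appear as fragments. We will instead make one continuous cDNA per RNA and identify it by the regions detected together in a droplet.

**Workflow.** Bulk synthesis from a single primer can preserve linkage over nearly 3 kb, which covers our targets. Poisson-corrected one-step RT-ddPCR would be our candidate for two regions on purified synthetic RNA, where it can approach electrophoresis even near 9 kb. Either workflow can understate integrity, and laboratories obtain different results for unknown reasons, so validation will precede any group comparison.

**Procedure.**

1. We will extract RNA cold with gentle pipetting, aiming for integrity numbers above 9. Substantial degradation can lower long counts and inflate short counts severalfold.
2. We will reverse transcribe 500 ng of DNase-treated RNA using SuperScript IV and one gene-specific primer immediately downstream of C.
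3. A dilution series will establish loading at which fewer than 20% of droplets show any target.
4. Each 20 µL will contain 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM of each primer and 250 nM of each probe. Two probes sharing a dye will be used at 250 and 500 nM. We will generate droplets, seal and cycle.
5. Long copies per droplet will be estimated as −ln(1 − f), where f is the ABC-positive fraction of all droplets. BC-only and C-only patterns will identify the shorter forms. We will divide by droplet volume, correct for dilution and compare proportions with each mouse as a replicate.

**Validation.** Full-length DNA should give under about 6% partial patterns. A synthetic full-length RNA's Poisson-corrected intact fraction should agree with electrophoresis. Knocking down the longest form in cultured hepatocytes should leave shorter counts steady. A complete share that drops on dilution will suggest chance co-occupancy.

**Scope.** Absolute conversion efficiency is unknown. Results will describe only molecules retaining the priming site, and only the span from there to A.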